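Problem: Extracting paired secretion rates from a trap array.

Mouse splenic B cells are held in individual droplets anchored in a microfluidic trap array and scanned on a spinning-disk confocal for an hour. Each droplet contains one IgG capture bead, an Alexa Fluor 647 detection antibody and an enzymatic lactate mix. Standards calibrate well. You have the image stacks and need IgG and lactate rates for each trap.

Most people start with bead-to-droplet ratios, but these can conceal dye loss. With lactate mix present, many live B cells destroy Alexa Fluor 647 fluorescence throughout their droplets, which cell-free standards cannot reveal.

Run the same cells with and without mix. Using whole-droplet intensity, calculate percent loss as 100 × (first − lowest later value) / first. Flag losses above the median plus three standard deviations of occupied, mix-free droplets. Report the flagged fraction and mark their IgG unmeasurable. The remainder skews toward low lactate, so if many fade, take population IgG from the mix-free run.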